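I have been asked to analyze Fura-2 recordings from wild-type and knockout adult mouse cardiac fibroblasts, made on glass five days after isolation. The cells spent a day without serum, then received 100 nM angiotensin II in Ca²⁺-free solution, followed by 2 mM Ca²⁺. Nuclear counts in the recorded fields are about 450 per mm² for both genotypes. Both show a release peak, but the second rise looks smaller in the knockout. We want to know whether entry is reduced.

Before attributing this to the gene, I should consider whether plating could explain it. When these fibroblasts grow sparsely on glass, they become myofibroblast-like within about five days. They express α-smooth muscle actin, release less Ca²⁺, and can lose measurable entry. A knockout that simply grew more thinly could therefore appear to have a channel defect. That would concern me if the fields were well below the working target of about 300 cells/mm², or if the genotypes differed in density.

Here, both are at about 450 cells/mm², counted where the recordings were made, and both are the same age. Sparse growth does not explain the difference, so I have no reason to replate.

I will do the usual analysis. After subtracting background, I will calculate each cell's 340/380 ratio, measure release above the resting baseline, and measure entry above the level just before Ca²⁺ returns. Then I will average by heart and compare genotypes. If release is similar and the second rise is consistently smaller, I will report reduced entry in the knockout.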